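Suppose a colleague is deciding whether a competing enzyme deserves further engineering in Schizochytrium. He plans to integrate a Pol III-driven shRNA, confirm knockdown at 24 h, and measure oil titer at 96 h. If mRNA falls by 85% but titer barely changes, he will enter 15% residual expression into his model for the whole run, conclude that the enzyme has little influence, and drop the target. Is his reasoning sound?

He should measure target mRNA during oil accumulation before dropping anything. That means RT-qPCR at 60 and 96 h as well as 24 h, on three independent transformants, with equally aged controls lacking shRNA and a reference gene validated across the run.

His conclusion requires the gene to be repressed while oil is being made. Yet shRNA silencing can fade in older Schizochytrium cultures, although some native targets are still strongly silenced at 60 h. An unchanged titer could therefore mean either that the knockdown has little effect or that expression has recovered. The early reading cannot distinguish these, and a standard discount would only put another guess into the model.

If repression holds, 15% is a fair transcript input. If it slips substantially, he should enter the measured late values and compare the hairpin with and without fission yeast RNA-dependent RNA polymerase. This can sustain reporter silencing, but its effects on native targets, growth and titer need checking. He should keep the target under consideration until he has a titer obtained under confirmed late repression.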